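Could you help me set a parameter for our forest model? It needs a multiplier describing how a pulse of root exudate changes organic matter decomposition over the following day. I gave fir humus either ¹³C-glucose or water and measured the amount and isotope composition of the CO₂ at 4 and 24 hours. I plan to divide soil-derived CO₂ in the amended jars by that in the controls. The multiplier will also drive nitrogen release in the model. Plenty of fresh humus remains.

Hold off on that ratio, because it could fall on the wrong side of one. Microbes can respire your glucose in place of humus carbon while still breaking down humus for nitrogen. Native respiration can then drop as gross nitrogen mineralisation rises severalfold, and your model would cut nitrogen release just when it should increase. Repeat the incubation with ¹⁵N pool dilution alongside.

1. For each treatment and replicate, including water controls, prepare one gas jar and three extraction jars at equal moisture. Use several doses across roughly 20–1,300 mg glucose per kg.
2. Sample gas as before. With A as atom% ¹³C, native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).
3. Give the extraction jars the same treatments and thoroughly mix in 99 atom% ¹⁵NH₄Cl at about 3 mg N per kg. More nitrogen could dampen the response.
4. Extract at 0, 4 and 24 hours, shaking 10 g soil in 50 mL of 1 M KCl for an hour and filtering.
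5. Diffuse ammonium onto acid traps with MgO for about three days. Measure ammonium-N per soil mass (M) and its ¹⁵N atom% excess (E).
6. Over time t, gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). For unchanged M, use (M/t) × ln(E₀/Eₜ).
7. Calculate amended minus control for each flux.

Pilot your top dose, shortening the interval if ammonium becomes unmeasurable. Compare rates between intervals, since the calculation assumes steady rates and no return of immobilised label.

If both fluxes move together, you have firmer support for the multiplier's direction. If carbon falls while nitrogen rises, report decoupling and represent the two responses separately, without lowering the decomposition rate.

Extra ammonium might also reflect microbial turnover or selective use of nitrogen-rich compounds. Evidence for this behaviour is narrow, so rely on your own humus for values, and keep them out of long-term storage predictions.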